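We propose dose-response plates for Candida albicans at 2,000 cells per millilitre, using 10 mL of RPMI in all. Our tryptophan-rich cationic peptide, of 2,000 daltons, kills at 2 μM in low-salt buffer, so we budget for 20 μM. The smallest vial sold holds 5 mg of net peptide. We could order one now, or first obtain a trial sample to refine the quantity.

Review. Counterions and water often inflate a peptide's weight, but this vial is sold by net content.

The budget does rest on a generic multiplier, and such rules make a new compound seem like those that they came from. That matters when the error can change a decision. A hydrophobic, tryptophan-rich peptide may inhibit dilute cultures at its buffer killing concentration, while a close relative needs thirty times its own, so a tenfold dose meant to be sublethal can stop growth.

Here the estimate may well be wrong, but it only selects a vial. Filling all 10 mL at 20 μM takes 0.4 mg, and even 100 μM takes just 2 mg. A lower requirement cannot make the order smaller. A trial sample would change nothing, so order one 5 mg vial now and run the plates as proposed.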